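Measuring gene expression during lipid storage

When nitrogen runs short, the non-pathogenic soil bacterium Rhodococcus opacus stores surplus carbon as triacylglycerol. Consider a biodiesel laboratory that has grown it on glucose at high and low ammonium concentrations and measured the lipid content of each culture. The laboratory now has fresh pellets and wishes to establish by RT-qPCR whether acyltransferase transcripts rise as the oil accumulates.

A hurried extraction can make an active gene appear quiet, simply because its RNA was broken or never released. The mycolic acid envelope invites force, yet steel beads usually yield degraded RNA or none, and freeze-thawing is ineffective.

The dependable route is a large excess of lysozyme. Remove all medium from about 10 mg of wet cells, resuspend them in 100 µL of 40 mg/mL enzyme without detergent, and incubate for 60 minutes at 37 °C. Then add a silica kit's lysis buffer and purify on its column. The pairing matters, since digestion followed by TRIzol generally fails to deliver intact RNA. Remove DNA with DNase and confirm its absence in reactions without reverse transcriptase.

Good preparations show two distinct ribosomal bands, with 23S roughly half again as intense as 16S. Because experience with the method is limited, each new strain and growth condition deserves a pilot. Expression may also drift during incubation, so small or transient responses should first be checked against cells stabilized when collected.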